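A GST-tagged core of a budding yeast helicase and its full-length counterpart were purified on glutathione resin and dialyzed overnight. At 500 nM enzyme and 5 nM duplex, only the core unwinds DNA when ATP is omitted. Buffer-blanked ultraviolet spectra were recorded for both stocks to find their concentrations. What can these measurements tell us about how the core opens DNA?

Concluding passive melting or nuclease contamination would overlook nucleotide that only the core retained. Absorbances add, so protein with molar extinction coefficient ε at 280 nm (tag included), carrying n adenine nucleotides, gives

R = A260/A280 = (0.6ε + 15,400n)/(ε + 2,300n).

Rearranging gives

n = ε(R − 0.6)/(15,400 − 2,300R).

Calculate this for each construct. Here, n = 1 supplies 100 nucleotides per duplex. The evidence is indirect, since nucleic acid also raises R. Therefore, dialyze further until R approaches 0.6, and reassay at 500 nM with and without ATP, alongside untreated core. Restored ATP dependence supports carryover.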